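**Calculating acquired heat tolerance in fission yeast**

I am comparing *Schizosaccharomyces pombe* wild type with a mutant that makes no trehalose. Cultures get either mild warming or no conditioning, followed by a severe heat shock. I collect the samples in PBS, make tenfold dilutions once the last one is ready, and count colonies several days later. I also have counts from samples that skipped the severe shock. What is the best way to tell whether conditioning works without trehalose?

**Best answer**

Find out whether your mutant survives the PBS before you calculate anything. Take both strains, with and without conditioning and heat shock, and dilute each sample three ways: in PBS, in fresh culture medium and in 1 M sorbitol. Let them stand for 20 minutes, or as long as your first sample normally waits, and plate. Then work out:

Recovery = colonies from the test diluent / colonies from medium.

Look for low recovery in particular strains or treatments. The concern comes from *Candida albicans*, whose trehalose-deficient tps1Δ mutant dies in PBS, apparently because of the osmotic drop. That evidence is narrow and may not extend to fission yeast, which is why you should check directly.

Your unshocked controls cannot settle it. The usual survival ratio contains a hidden multiplier, namely recovery after shock divided by recovery without shock. Heat injury might lower it and conditioning might raise it, making tolerance of the buffer look like tolerance of heat. The bias could also run the other way.

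For the definitive experiment, do the following.

- Choose prototrophs with matching markers. Be wary of ura4 backgrounds, because making trehalose requires UDP-glucose.
- Collect, wash and dilute all samples in sterile 1 M sorbitol, provided its recovery is good. You can keep PBS if it proves harmless in every group.
- Plate each sample promptly. A culture at 10⁷ cells/ml yields about 100 colonies per 100 µl after four steps of 100 µl into 900 µl. Heated samples need the earlier steps plated as well.
- Adjust the shock for each strain so that better and worse survival are both detectable. Within a strain, use one shock and divide conditioned survival by unconditioned survival.
- Measure trehalose after the shock as well as beforehand, since some accumulation may occur only during the challenge.

A mutant ratio reliably above 1 under those conditions would support conditioning without trehalose.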